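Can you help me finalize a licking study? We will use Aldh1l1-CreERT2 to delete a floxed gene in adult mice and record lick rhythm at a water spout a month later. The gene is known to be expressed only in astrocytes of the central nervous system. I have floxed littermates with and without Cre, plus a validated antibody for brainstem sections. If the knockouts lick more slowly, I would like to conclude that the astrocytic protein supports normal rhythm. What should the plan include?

A conventional littermate comparison will support that conclusion.

A tongue behavior does bring one concern to mind. This driver can lower a floxed gene's protein in tongue nerves, as happens with Cav2, probably because Schwann cells recombine too. When nerve glia make the protein, a phenotype cannot be assigned to astrocytes from this driver alone. Your gene, however, is expressed only in central astrocytes. The nerves have none of its protein to lose, and excising a silent gene in Schwann cells, ganglionic glia or liver removes no product.

Here is how I would run it.

1. Use Cre-positive and Cre-negative mice that are homozygous for the floxed allele, balancing sex and litter between groups.

2. Accustom them to the spout and record baseline licking before induction.

3. Give both groups the same tamoxifen regimen, so that drug effects are shared. Allow time for recovery and for the existing protein to turn over.

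4. Repeat the recordings at the same time of day and with the same access to water, keeping the observer unaware of genotype. Track body weight too.

5. Measure intervals between licks within bursts, using a burst definition chosen in advance. This keeps long pauses from being mistaken for a slower rhythm. Calculate one value per mouse per time point, and compare the change from baseline between genotypes.

6. Stain brainstem for the protein and an independent astrocyte marker. Outline cells by the marker, subtract background and compare one mean per mouse to confirm the loss.

You can leave out tongue nerve staining, nerve PCR and a second driver, since they would not change which cells lost the protein. Proceed as planned, and attribute slower licking in the confirmed knockouts to loss of the protein from central astrocytes.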